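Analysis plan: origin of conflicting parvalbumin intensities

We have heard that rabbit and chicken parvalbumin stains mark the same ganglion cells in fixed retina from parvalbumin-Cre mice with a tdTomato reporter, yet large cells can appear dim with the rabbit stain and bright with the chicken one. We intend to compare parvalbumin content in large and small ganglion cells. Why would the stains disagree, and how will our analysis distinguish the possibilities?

Rationale. The cause is unsettled, as is which stain better reflects protein content. The two setups differ in primary, dilution, secondary, fluorophore and channel, so the discrepancy cannot yet be assigned to any one component. A primary might report parvalbumin unevenly across cell types. Alternatively, tdTomato might leak into the chicken stain's channel and brighten the large cells.

Preparation. We will co-stain reporter-free retina with both primaries, which removes tdTomato as a source of signal. Fluorophores will be well separated, and their assignments will be reversed in a second piece from each animal. Images will be acquired without saturation.

Measurement. Somata will be outlined with an independent ganglion cell marker and classified by size. Both channels will be measured within the same outlines. For each stain in each piece, we will calculate:

R = (mean large-cell intensity − background) / (mean small-cell intensity − background)

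Interpretation. We will apply these rules.

1. If R agrees between stains in both arrangements, we will take that as support for reading brightness as expression, although a shared bias would go undetected.
2. If the higher R stays with one fluorophore after the reversal, we will investigate detection.
3. If it stays with one antibody, we will investigate the staining reagents. Both antibodies will be titrated to test for concentration effects, and each will be applied alone to test for competition.
4. If disagreement survives these checks, we will seek a separate measurement, such as an endogenous tag or mass spectrometry of sorted cells.

Reporting. We will neither average conflicting stains nor prefer the brighter one. Reporter brightness will not break a tie, because tdTomato records recombination and does not measure parvalbumin level. Confirmed differences will be reported as expression, and all others as labeling intensity with the antibody and detection setup specified.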